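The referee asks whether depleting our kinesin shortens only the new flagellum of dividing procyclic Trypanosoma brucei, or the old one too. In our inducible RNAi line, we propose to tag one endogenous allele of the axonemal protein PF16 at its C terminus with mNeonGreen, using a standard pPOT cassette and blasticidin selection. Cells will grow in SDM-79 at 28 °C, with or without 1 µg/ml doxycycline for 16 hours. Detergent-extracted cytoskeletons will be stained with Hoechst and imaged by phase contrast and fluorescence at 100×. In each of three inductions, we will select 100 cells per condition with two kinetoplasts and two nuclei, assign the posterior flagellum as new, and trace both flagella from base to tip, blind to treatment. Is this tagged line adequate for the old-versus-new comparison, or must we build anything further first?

PF16 marks the axoneme along its length and survives detergent extraction, so it should let me trace both flagella. Could the tag itself shorten them? One allele remains untagged, and the uninduced cells carry the same fusion, so I see little reason for concern. Tracing errors of a few tenths of a micrometre are small against a typical 20 µm flagellum. The new flagellum is still growing, but selecting cells with two kinetoplasts and two nuclei roughly matches the stages, and posterior position identifies it independently of length.

What about the age of the old flagellum? Assuming a typical nine-hour cycle, 16 hours is nearly two generations. A cell about to divide at harvest was born around hour eight. Half of those cells inherited their mother's new flagellum, built at roughly hours three to eight, and I would now score it as old. If depletion takes effect within eight hours, which nothing here excludes, that flagellum could have been built short. A lower mean could then be mistaken for shortening after assembly.

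Do I need a photoconvertible or pulse-labelled tag to date each flagellum? Probably not. The other half inherited flagella assembled largely or wholly before induction, so a pure assembly defect should leave about half or more of the old flagella at control length, whereas shrinkage of mature flagella should shift those too. The distributions may overlap, but an earlier harvest helps: at eight hours, essentially all old flagella were built mostly before induction. If new flagella are already short then, I have a direct comparison. If they are still normal, inherited shortness becomes an unlikely explanation at 16 hours.

I am fairly confident that the line is adequate, and I would build nothing further. I would add an eight-hour harvest to each induction and show the referee the full length distributions.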